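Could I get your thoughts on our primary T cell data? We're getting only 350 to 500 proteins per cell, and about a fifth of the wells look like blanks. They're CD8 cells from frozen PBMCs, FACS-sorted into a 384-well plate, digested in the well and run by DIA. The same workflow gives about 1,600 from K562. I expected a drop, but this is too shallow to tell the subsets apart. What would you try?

I'd fix cell delivery and quality first, then tune for lower input. Resting CD8 cells have roughly a fifth to a tenth of the protein of K562, so 350 to 500 is plausible from size alone. The blank-like wells more likely reflect missed deposition or damaged cells.

Check the sort by depositing droplets containing HRP into TMB at your usual well volume, across the whole plate. Wells that stay colorless are misses. Realign if needed, use single-cell mode, and spin immediately after sorting. Index sorting helps separate the causes: failures clustered by position suggest alignment or evaporation, while failures with low forward scatter suggest dying cells. Thaw with DNase, rest for about two hours, gate out dead and annexin V positive cells, and wash into protein-free buffer, keeping calcium present for annexin. A fresh blood sample will show whether freezing is costing you.

For depth, reduce losses and background. Aim for about 1 µL with 0.03 to 0.05% DDM, inject directly from the well, and compare your usual trypsin amount with 0.5 to 1 ng. Use longer ion accumulation with fewer, wider DIA windows, and flow near 100 nL/min if your LC allows. Search with a library from 20 to 50 of the same CD8 cells, including blanks to monitor false matches.

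If your mix has no reductant, 1 mM DTT may add a little depth by recovering cysteine peptides. Skip alkylation, acidify promptly after digestion to slow reoxidation, and search with unmodified cysteine. Not every lab sees a gain, so compare identifications with and without DTT, with match-between-runs off.

I'd test these changes on one plate with 0, 1, 5 and 20 T cells per well, plus single K562 cells, and inject bulk T cell digest diluted to one cell equivalent. If the diluted digest clearly beats your good single cells, the prep is losing material. If they match, you are limited by LC-MS sensitivity.

Even after tuning, the subsets may not cluster unaided. Record CD45RA, CCR7 and CD27 during the index sort so you can label cells independently and aggregate by subset. If that is still too shallow, sorted pools of 50 to 100 cells will give you a much better comparison.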